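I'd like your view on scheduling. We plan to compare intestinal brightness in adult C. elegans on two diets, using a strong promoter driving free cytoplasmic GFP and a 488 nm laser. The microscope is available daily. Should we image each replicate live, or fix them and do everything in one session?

Keeping specimens fresh for a signal's sake is sometimes unnecessary, since a protected feature can outlast the rest. Spiders left for years in ethanol still yield usable RNA, probably thanks to dehydration. In worms, brief 95°C fixation nearly erases gut autofluorescence while generally sparing membrane-anchored reporters, so insisting on live animals can waste contrast.

That benefit depends on a reporter that stays put, and your GFP has no anchor. Soluble reporters become dim or disorganized after heating, which would corrupt the brightness you want to measure.

Image them live. Immobilize age-matched adults in 3 mM levamisole, include both diets in every session, and hold the settings constant. Subtract the background of untagged worms on each diet as you normally would.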